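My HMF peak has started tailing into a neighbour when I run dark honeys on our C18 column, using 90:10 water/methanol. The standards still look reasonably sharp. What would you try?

With sharp standards, the likeliest cause is something in the dark honey eluting close to HMF. I'd try 95:5 water/methanol with 0.1% formic acid, which retains HMF longer and stops acidic neighbours drifting with pH. Check that your column tolerates 95% water.

To rule out matrix overload, first inject a fivefold dilution in water. If the shape recovers, inject less or clarify with Carrez reagents, checking spike recovery. A persistent shoulder, or a spectrum that changes across the peak, points to coelution.

If previously good samples now tail too, suspect fouling. Replace the guard, flush with water then methanol, and add a high-methanol wash after each run.

Should the pair still overlap, try about 3 to 5% acetonitrile instead, or a phenyl-hexyl column, and quantify near 284 nm.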